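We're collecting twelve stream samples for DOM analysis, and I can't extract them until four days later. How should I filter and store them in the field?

Filter on site to 0.2 µm, keep the filtrate dark at about 4 °C, and acidify just before extraction. Four days is a reasonable hold once most of the microbes are removed.

Use polyethersulfone capsule filters with a peristaltic pump, flushing each with about a liter of ultrapure water and then 100 to 200 mL of sample. For turbid streams, prefilter through GF/F glass fiber baked at 450 °C for four hours. Wear nitrile gloves, sample upstream of where you stand, and use a fresh filter at each site.

Collect into baked amber glass with PTFE-lined caps, or acid-washed polycarbonate, rinsed three times with filtrate. One liter is usually plenty for PPL extraction and mass spectrometry, but take two if you expect DOC below about 2 mg/L. Put the bottles straight on ice. Also fill two 40 mL vials per site, one acidified to pH 2 for DOC and one left unacidified for absorbance and fluorescence, which should be measured as soon as possible.

If you only have GF/F filters, which pass some bacteria, or cooling is unreliable, acidify the extraction bottles to pH 2 in the field. About 1 mL of concentrated HCl per liter is a starting point, with more needed for hard water, so check a poured-off portion. Acid can precipitate humic material from very brown water, so treat all twelve alike. Freezing can also cause flocculation, and I'd reserve it for delays beyond a week or two, using plastic bottles with headspace.

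Take one field duplicate and run an ultrapure water blank through the whole procedure. Pack spare filters, and keep sunscreen and insect repellent off your gloves, since both show up readily in mass spectra.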